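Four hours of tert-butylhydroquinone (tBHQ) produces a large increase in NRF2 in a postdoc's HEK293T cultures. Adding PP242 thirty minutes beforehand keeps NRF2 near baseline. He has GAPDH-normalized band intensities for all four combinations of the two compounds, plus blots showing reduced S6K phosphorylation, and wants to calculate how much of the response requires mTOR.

Let NRF2 abundance N follow dN/dt = s − kN, where s is synthesis and k is the degradation rate constant. tBHQ lowers k, so N rises. A short half-life means that k starts large, which says nothing about whether s depends on mTORC1.

Define induction as I = N(with tBHQ) − N(without). In a simple additive description,

I(vehicle) − I(PP242) = M + X,

where M is the loss through mTOR and X is the loss through other targets. Replication sharpens this sum but cannot separate its terms, and neither can the S6K blot.

He needs a second equation. Torin1 is chemically distinct and less likely to share X. Starting at 250 nM and titrating to match PP242's suppression of phospho-S6K and phospho-4E-BP1 gives

I(vehicle) − I(Torin1) ≈ M.

He should test both contrasts side by side, with rapamycin and starvation as supporting comparisons. If only PP242 lowers I, the block is probably off-target. If Torin1 lowers it too, mTOR merits genetic testing before mechanistic work.

HEK293T cells can give the first outcome, but it lacks genetic confirmation and laboratories differ, so he must estimate M with tBHQ himself.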